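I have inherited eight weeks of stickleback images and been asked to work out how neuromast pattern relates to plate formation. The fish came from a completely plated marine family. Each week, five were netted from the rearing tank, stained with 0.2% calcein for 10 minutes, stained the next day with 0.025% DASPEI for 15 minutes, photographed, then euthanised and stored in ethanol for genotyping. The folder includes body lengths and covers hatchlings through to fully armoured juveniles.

Can I take the later neuromast counts at face value? The worry with a weekly series arises when the same fish goes back into DASPEI, which reportedly makes labelling unreliable. That evidence is thin and labs' results are mixed, so anyone restaining should check against stage-matched siblings stained for the first time, across their whole schedule. These fish, however, went into ethanol after their photographs. Every image shows a first DASPEI exposure, so I can score the series in the ordinary way.

First, I will match the bone and neuromast images for each fish and enter its identifier, sampling week and length.

Second, I will go along the body segments and mark each as plated or unplated. Even a sliver of calcification counts as a plate.

Third, I will locate the midline using the plate ridge or neighbouring neuromasts. The horizontal myoseptum would mislead me near the pectoral fin, where the line runs above it.

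Fourth, I will classify each segment's neuromasts as absent, confined to the midline, or present off it. A plate's original neuromast normally disappears from view, so I can read that pattern as ordinary development.

Fifth, I will arrange the fish by total plate count. I will keep length in the table, but it is a poorer guide because fish begin plating at different sizes.

Finally, I will tabulate plate presence against neuromast class. For this kind of population, I expect about one neuromast per segment in hatchlings, then bone forming around it, then additions above and below. In the posterior trunk, most plated segments and hardly any bare ones should have off-midline neuromasts, though I will see what this family shows.

My report will describe a sequence inferred across individuals, without claiming that plates cause the change. The existing images suit the question, and I can start scoring today.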